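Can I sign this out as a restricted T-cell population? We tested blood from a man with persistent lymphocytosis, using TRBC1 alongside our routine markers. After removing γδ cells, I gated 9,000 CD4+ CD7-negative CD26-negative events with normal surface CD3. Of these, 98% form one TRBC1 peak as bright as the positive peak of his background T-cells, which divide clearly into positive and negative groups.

**Best answer:** Yes, you can. TRBC1-only staining becomes misleading when the supposed clone is a dim subset, because that pattern is a frequent artefact in benign samples too. It would need TRBC2 in the same tube or an independent clonality assay. Your cells, however, are as bright as the internal positive population, and you selected them using other markers. The usual reading applies, and 98% comfortably exceeds the 85% cutoff. Report a phenotypically abnormal, TRBC1-restricted population, give its size, and correlate it with morphology and clinical findings.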